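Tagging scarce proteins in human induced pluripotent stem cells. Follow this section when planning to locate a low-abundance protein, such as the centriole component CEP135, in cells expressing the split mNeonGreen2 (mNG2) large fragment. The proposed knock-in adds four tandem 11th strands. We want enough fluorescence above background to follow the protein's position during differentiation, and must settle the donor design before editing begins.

The customary donor simply repeats the native strand, on the assumption that more copies give much more light. That assumption fails for the related mNG3A: on histone H2B in HeLa cells, four copies improve on one by roughly a third. Find out how mNG2 behaves on your protein before spending weeks on clones.

1. Make plasmids with one and four native strands on your own target, and test them in your stem cells. Gain on another partner may not carry over.

2. Match the co-expressed reference fluorophore, plasmid ratio and total DNA, so that delivery does not masquerade as gain. The mNG3A recipe of 100 ng tag plasmid and 400 ng large-fragment plasmid per well of a 24-well plate is a starting point to adapt.

3. Subtract background, divide green by reference, and calculate the four-copy value over the one-copy value. If it exceeds about two, the repeats justify their length, and you can go to step 6 with the native array.

4. Otherwise, try the edits that improve mNG3A. Align your strand to confirm numbering, then remove the Asp-Met-Met tail at positions 14–16 throughout the array. Cap each repeat with one or two aspartates, with either phenylalanine or tyrosine at position 12. Whether these changes help mNG2 has yet to be shown, so the next measurement decides.

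5. Compare the candidates at four copies alongside the native array and single copy, under the same conditions. A variant's brightness as one strand does not tell you how well it repeats.

6. Examine localization, particularly in high expressers, because aggregates could be confused with centrioles.

7. Put the native array in the donor if it passed steps 3 and 6. If it did not, use the brightest redesign that exceeds it and localizes cleanly. If none qualifies, pilot an sfGFP-derived array with its matching large fragment.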